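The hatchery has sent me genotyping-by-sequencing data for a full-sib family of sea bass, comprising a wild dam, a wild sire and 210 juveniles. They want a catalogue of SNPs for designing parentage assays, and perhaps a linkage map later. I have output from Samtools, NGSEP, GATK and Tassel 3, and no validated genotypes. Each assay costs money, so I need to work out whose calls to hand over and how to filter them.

Above all, I must sort each caller's whole output into Mendelian classes and count errors at monomorphic sites separately. Overcalled heterozygotes mainly show up there as rare-allele SNPs, so callers can tie at shared, segregating markers while one fills my catalogue with variants that don't exist. Even at GQ ≥99, Tassel 3 can give roughly thirty times as many spurious sites as GATK at ≥20. Support for that size is narrow and comes from old versions, so I need my own counts for fish.

To prepare, I'll drop unrelated or poorly sequenced fish, repeats, and sites fixed for the alternative allele. After GQ filtering, a site must be called in at least about 80% of individuals.

For n called fish, I'll compute Ho = heterozygotes/n and MAF = minor allele copies/(2n). These decide the class, since the dam or sire could be miscalled.

- Ho <0.2 means AA×AA, where any call carrying the minor allele is an error.
- Ho of 0.2–0.8 with MAF ≤0.37 means AA×Aa, where I count minor homozygotes and inconsistent parents.
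- Ho of 0.2–0.8 with MAF >0.37 means Aa×Aa, where I count homozygous parents.
- Ho >0.8 means AA×aa, where I count homozygous juveniles and heterozygous parents.

GQ scales differ, so I'll rerun this over several cutoffs. Yield is the number of calls in the two middle classes. I'll plot monomorphic and mappable errors separately against yield, then choose the caller and cutoff at matched yield. AA×aa errors get plotted against their own class's calls, bearing in mind that a bias towards heterozygotes looks excellent there.

For the map, I'll keep sites with Ho around 0.4–0.6 and consistent parents, which removes most spurious SNPs. A smaller family would need a wider window.

Finally, Ho should cluster near 0, 0.5 and 1, mappable MAF should peak near 0.25 and 0.5, and linkage groups should match chromosomes. I'll tell the hatchery that these classes cannot reveal false heterozygotes in juveniles at mappable sites.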